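Read hastily, low colony counts from Candida mutants lacking trehalose suggest that the experimental stress killed them. But routine dilution in saline kills them too, probably by osmotic shock. Dividing by an untreated control cancels that loss only if it is equal across treatments.

My other reading concerns drugs that stall ribosomes to preserve their associations. Harsh treatment can lower the signal between ribosomes and a regulatory protein, probably because the cell stops initiating translation. Both assays end up measuring something that their own preparation did to the cells.

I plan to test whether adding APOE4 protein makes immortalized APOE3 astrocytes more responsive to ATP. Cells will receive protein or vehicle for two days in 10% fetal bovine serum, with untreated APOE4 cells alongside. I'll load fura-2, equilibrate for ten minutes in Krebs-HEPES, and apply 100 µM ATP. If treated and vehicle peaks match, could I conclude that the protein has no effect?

Every group passes through a change of solution before measurement. A shared step feels controlled, but cells in different states can respond to it unequally. The buffer is my diluent or stalling drug, and the vehicle group is a reference that won't stay put. Its peaks will rise, possibly covering any increase from the protein, so I could discard a real effect.

I couldn't draw that conclusion, then. Removing serum for 2-5 minutes, probably by removing lipoproteins, brings APOE3 peaks up to APOE4 levels and erases a roughly 2.5-fold difference. Osmotic support, which helps the yeast, doesn't address this. I'll keep 10% serum in the washes, a 20-30 minute rest, the bath and the ATP, with withdrawal as a separate arm. I don't know how protein-treated cells will behave, so I'll trust a negative result only if untreated APOE4 peaks clearly exceed the APOE3 vehicle peaks in the same session.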